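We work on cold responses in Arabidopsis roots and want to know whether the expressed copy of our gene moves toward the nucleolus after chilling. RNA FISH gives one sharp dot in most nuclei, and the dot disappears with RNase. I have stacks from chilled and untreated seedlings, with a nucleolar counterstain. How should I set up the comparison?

First, label the gene's DNA in the same nuclei as its RNA, under both conditions. RNA can collect away from its source, and RNase sensitivity shows only that your dot is RNA.

Deposit tyramide at the RNA probe so that the signal survives denaturation, then perform DNA FISH in another colour. Measure each dot's 3D separation from the closest locus, allowing roughly three z-steps if that suits your resolution. If dots consistently pass, compare nucleolar distances from the adjoining DNA signals. Otherwise, you can report where the RNA sits after chilling, but the expressed copy's position remains undetermined.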